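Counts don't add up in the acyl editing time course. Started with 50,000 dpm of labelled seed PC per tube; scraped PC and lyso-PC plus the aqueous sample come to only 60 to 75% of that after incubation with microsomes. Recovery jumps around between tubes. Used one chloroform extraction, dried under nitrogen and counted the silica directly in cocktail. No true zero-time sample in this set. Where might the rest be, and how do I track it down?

My best bet is that much of it is in bands you didn't scrape. Microsomes move acyl label from PC into free fatty acid, DAG, TAG and PE. Image the plates if you still have them, or count the remaining lanes in sections, including the origin and front.

The scatter suggests extraction losses too. One extraction leaves lyso-PC behind, and acyl-CoA collects with protein at the interface. Acidify with acetic acid, re-extract twice with chloroform and count the interface separately. Check that you scaled the aqueous aliquot to the whole phase volume.

Dried lipid also sticks to glass, so stop the nitrogen as soon as it is dry and rinse twice with 2:1 chloroform/methanol. Finally, PC bound to silica counts poorly. Soak scrapings in about 0.5 ml of methanol/water, add a water-compatible cocktail and recount the next day.

To locate the loss, run triplicate zero-time tubes, adding solvent before microsomes, beside triplicates at your longest time. Count the starting dose directly, then both phases, the redissolved extract and the whole lane. Low recovery at zero time means handling or counting, while a deficit only after incubation points to missed products. Aim for 90% or better.

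If you can recover the whole lanes from this set, expressing each band as a percentage of recovered label may rescue the trends.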